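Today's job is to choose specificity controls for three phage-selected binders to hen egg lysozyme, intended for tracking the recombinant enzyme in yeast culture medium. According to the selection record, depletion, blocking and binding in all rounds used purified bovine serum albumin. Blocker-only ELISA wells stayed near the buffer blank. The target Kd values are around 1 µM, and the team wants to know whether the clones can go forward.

The usual first move is to test albumin, a charge-matched protein and the parent scaffold. Is there any reason that would mislead me here? It would if the blocker had contained a relative of the target, because clones that recognise such a relative can survive depletion. For lysozyme panned in milk, I would put α-lactalbumin first, since the two share a fold.

These phage only met purified albumin, which is unrelated to lysozyme in both sequence and fold. There is no blocker homologue to chase, so the usual panel is right.

I will test albumin and positively charged cytochrome c at 10 µM, the top of my lysozyme titration, and run the unselected scaffold against the same proteins. Any further controls should come from the intended samples. I expect no lysozyme relative in this medium, but spent medium from the untransformed yeast makes a sensible blank. Clones that bind lysozyme while those controls stay negative can go forward to assay development.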